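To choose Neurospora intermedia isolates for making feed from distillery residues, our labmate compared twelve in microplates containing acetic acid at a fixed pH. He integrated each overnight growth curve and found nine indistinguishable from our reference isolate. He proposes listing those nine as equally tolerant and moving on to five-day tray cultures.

Tray cultures depend on days of hyphal spread, which these readings did not measure. In the related N. crassa, furfural sensitivity can be clear on agar and invisible in wells. The basis for that warning is small and may not extend to acetic acid, so he should compare formats using all twelve isolates.

He should pick a moderate and a harsh dose for each format from the reference's response, holding pH and carbon source steady. Equal inocula then go onto treated and acid-free agar, with three independent repeats. Radii need recording for several days, even where nothing grows at first. The slope after growth starts gives the rate, and the score is (isolate with acid / isolate without) divided by (reference with acid / reference without). Scores below one, beyond the reference's own variability, flag sensitivity.

He should also replace the integrated curves with separate lag and endpoint values, and check germination under a microscope, since starting late and growing slowly are different weaknesses. Wells alone might serve for brief submerged growth, but his trays call for both assays.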